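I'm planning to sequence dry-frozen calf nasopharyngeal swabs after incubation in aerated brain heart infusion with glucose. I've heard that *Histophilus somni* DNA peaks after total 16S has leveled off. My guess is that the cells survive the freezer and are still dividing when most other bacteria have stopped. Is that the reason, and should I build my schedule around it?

Your explanation is the probable one, but it hasn't been demonstrated. With a fixed amount of DNA per reaction, qPCR reports the species' fraction of that DNA, which cannot establish that cells are dividing.

The late peak itself does occur, in at least a portion of culture-positive swabs, and it is worth scheduling around whatever its cause. Total 16S settles at 10 h, when sequencing already distinguishes positives from negatives reasonably well. By about 14 h, typical *H. somni* coverage is three or more times as deep.

Use 14 mL of broth with 1% glucose per swab, stirred hard at 35°C beneath a breathable seal. Your starting loads or freezing damage might move the peak, so begin with three or four of your own positives and a negative. Collect 1 mL pellets at 0, 8, 10, 12, 14 and 16 h, and chart species-specific copies per mL swab by swab. Flat positives would be grounds to distrust negatives and try fresh swabs or supplemented broth in 5% CO₂. Given a rise, harvest at its top, and plan your staffing for 14 h meanwhile.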